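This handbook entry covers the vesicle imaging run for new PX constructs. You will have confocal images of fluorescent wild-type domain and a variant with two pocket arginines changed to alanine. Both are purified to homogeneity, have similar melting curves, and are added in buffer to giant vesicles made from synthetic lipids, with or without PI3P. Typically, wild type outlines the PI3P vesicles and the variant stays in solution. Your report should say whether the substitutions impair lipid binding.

1. Compare rim intensities at equal protein concentrations, and read the variant's loss as impaired lipid binding. Lipid is all that these vesicles offer, so the double substitution answers the question.
2. Subtract the signal on vesicles lacking PI3P for each protein. This removes contributions from free protein and nonspecific sticking.
3. Repeat across a concentration series with fixed microscope settings, because one concentration can make weakened binding look absent.
4. Proceed without single mutants or co-immunoprecipitation. Those are needed when a membrane carries proteins that could recruit the same domain. In cells, for example, TKS5 R42A/R93A leaves endosomes mainly because R93A disrupts association with MT1-MMP, while R42A, which removes detectable lipid binding, has little effect on localisation. A synthetic vesicle has no such partner to lose.
5. Report that the pair of substitutions impairs binding to PI3P-containing bilayers, and give the lipid composition, since binding depends on it. Keep the claim to these vesicles, because recruitment in cells is a separate question.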